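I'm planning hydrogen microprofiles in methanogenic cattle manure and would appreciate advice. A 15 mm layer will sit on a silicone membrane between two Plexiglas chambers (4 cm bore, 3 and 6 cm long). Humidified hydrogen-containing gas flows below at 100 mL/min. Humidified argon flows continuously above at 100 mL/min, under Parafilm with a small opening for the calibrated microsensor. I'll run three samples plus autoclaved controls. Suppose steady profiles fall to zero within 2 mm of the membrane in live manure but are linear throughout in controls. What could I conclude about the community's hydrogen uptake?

My first thought is whether air could enter around the sensor. The argon replaces the upper chamber's volume in under a minute, and through an opening roughly 3 mm wide it would leave at about 20 cm per second, far outrunning inward diffusion. Any trace of oxygen would then have to cross 13 mm of reducing manure to reach the hydrogen. I can dismiss that as a cause of either uptake or inhibition there.

I also wonder about the gas streams stripping carbon dioxide and raising the pH. Manure's large bicarbonate reserve should make this minor over hours, though I would check pH after long runs. It could depress uptake, but would not create it.

The linear controls show what diffusion alone does. Autoclaving may alter the texture, but a different diffusivity cannot make hydrogen vanish at steady state partway through the layer.

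I would conclude that the living community consumes essentially all the entering hydrogen within 2 mm, with total uptake constrained by diffusive supply. The gradient at the membrane times the effective diffusivity gives uptake per area, and dividing by the active depth gives the mean volumetric rate. This is uptake under added hydrogen. Methanogens are the likely main consumers, but separating them from acetogens and sulfate reducers would need methane measurements or a bromoethanesulfonate control.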